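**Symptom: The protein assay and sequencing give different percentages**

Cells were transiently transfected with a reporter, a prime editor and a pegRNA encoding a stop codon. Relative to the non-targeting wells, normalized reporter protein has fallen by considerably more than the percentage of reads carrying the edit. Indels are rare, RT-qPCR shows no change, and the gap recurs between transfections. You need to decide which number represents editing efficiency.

**Likely cause:** The editor's nickase can reduce protein output from a gene it targets even where no edit is installed. Non-targeting wells lack this effect, so protein loss tends to run above true editing. Neither normal mRNA nor normalization for delivery excludes it.

**Fix:** Use the sequencing number, calculated as perfectly edited reads divided by total aligned reads. Keep indels in their own column.

**Confirm the cause:** Rerun the non-targeting (N) and editing (P) conditions beside a third (K), in which Cas9 H840A with no reverse transcriptase receives the identical pegRNA and any second nicking guide. Take protein and DNA in parallel, near 48 hours for plasmids or 72 hours for genomic sites. From the normalized signals, 1 − K/N gives the loss caused by targeting alone. Check whether 1 − P/K, an unvalidated estimate of the loss due to editing, approaches the sequenced value across replicates.

**If a gap remains:** Continue to quote sequencing. The background is poorly understood and may explain only part of the difference. Remeasure it whenever the pegRNA, reporter or cell type changes.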